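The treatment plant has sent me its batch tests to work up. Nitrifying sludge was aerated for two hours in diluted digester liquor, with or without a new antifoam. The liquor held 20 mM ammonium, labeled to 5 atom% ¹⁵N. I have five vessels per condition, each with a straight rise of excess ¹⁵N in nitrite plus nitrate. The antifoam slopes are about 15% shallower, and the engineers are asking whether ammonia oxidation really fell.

I should divide each slope by ammonium's initial excess ¹⁵N fraction and compare the groups in the ordinary way. I would distrust that shortcut with a small ammonium pool, where regeneration can wash out the label faster in one treatment and mimic inhibition. Sludge does regenerate ammonium, but two hours' worth is negligible beside 20 mM. Explaining this gap would require several millimolar of extra unlabeled ammonium. I'll therefore report about 15% slower oxidation with antifoam, with a confidence interval based on the five vessels per group.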